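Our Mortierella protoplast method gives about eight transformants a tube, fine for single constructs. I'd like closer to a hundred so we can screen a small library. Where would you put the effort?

I'd put the effort into protoplast quality, regeneration and DNA delivery, then scale up. A threefold gain across four tubes gets you to about a hundred, which is more realistic than getting there in one.

First, count one batch and plate dilutions without selection before and after PEG treatment, alongside a water-diluted sample to reveal intact cells. Poor regeneration before PEG, say below a few percent, points to the culture or digestion. A steep drop afterwards points to PEG damage, while good survival throughout leaves DNA delivery or selection.

For better protoplasts, use young germlings or barely established mycelium, and compare digestion for one, two and three hours. Choose by regenerating colonies, since the longest digest often gives more cells but fewer survivors. Spin gently, use wide-bore tips, and compare the stabiliser in your plates with 0.8 M sucrose and 1.2 M sorbitol.

For delivery, start with about 10 million protoplasts and 5 to 10 µg of clean DNA in 100 to 200 µl. Compare linear with circular DNA, and fresh 25% with 40% PEG 4000 containing 50 mM calcium chloride, for 10 to 20 minutes. At both PEG strengths, also try sorbitol, sucrose and mannitol at 200 g/L in the protoplast buffer and PEG solution, warming to dissolve the mannitol. This sugar can change yield greatly in some fungi, though it may not in Mortierella. Keep the plates the same and choose by transformant count, because the best sugar for regeneration can be poor for transformation. Run duplicates from one batch, because at eight colonies a doubling can be chance. With drug selection, allow overnight recovery on stabilised agar before overlaying. If counts stay low, try a strong native promoter on the marker or add rDNA homology, as used in M. alpina vectors.

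If two or three rounds bring little gain, pool a dozen tubes from one large preparation. If your strain sporulates well, Agrobacterium transformation of spores is also established in M. alpina and is worth the recloning if you'll screen repeatedly.

Before committing the library, transform a mix of two distinguishable constructs to see how often colonies take up both. Allow about three transformants per variant for 95% coverage of an even pool, so a hundred covers roughly thirty variants. Retest hits in independent transformants, because integration site and copy number affect expression.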